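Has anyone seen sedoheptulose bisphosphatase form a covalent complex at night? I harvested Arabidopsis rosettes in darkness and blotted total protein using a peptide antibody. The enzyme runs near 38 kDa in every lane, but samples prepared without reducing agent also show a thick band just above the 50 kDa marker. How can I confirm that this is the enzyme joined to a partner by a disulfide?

Most people would add reductant and watch the band vanish, but background can vanish too. The abundant Rubisco large subunit runs at 50–55 kDa and can give more nonspecific signal when unreduced, so suspect it first. Overlay your signal on a total protein stain of that membrane, and provisionally call a band matching Rubisco in position and shape background. Then run knockout extract without reductant. If the band persists, it is off-target. This effect is only thinly documented and a real complex could comigrate, so let that control decide.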